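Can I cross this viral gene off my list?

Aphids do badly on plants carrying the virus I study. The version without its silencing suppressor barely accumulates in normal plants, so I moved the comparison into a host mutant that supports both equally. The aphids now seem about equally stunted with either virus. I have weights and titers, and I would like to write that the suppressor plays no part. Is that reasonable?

Such weights can arise when one virus discourages feeding and the other makes the mutant plant toxic, even though it only deters on normal plants. Test both viruses and mocks in both genotypes, using electrical penetration graphs and regrowth on healthy wild-type plants. Relative to matching mocks, less phloem feeding followed by recovery suggests deterrence, while normal or greater feeding without recovery suggests toxicity. Leave other outcomes unresolved. Your benchmark is intact virus in normal plants. If the deletion reproduces that mechanism, the suppressor isn't needed to trigger it, though it may support accumulation.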